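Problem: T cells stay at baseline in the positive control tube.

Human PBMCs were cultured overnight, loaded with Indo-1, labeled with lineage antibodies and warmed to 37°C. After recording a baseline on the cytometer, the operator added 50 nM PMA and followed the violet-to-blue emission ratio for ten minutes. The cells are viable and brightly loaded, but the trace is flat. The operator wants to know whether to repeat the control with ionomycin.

Likely cause: The tube lacks a stimulus that raises calcium, so ionomycin is the correct remedy.

Missing ionomycin is a poor explanation when the measurement is IκBα degradation or p65 phosphorylation. In those assays, 30 minutes of PMA should move virtually the entire T cell population, and failure points toward the reagent, temperature or fixation. Indo-1 reports cytosolic calcium, however. PMA acts directly on protein kinase C and is not expected to produce a calcium flux, so this flat trace is ordinary.

Remedy: Warm a fresh aliquot of loaded cells in calcium-containing medium. Record about a minute of baseline, add ionomycin to roughly 1 µg/mL, mix, and resume acquisition immediately. The ratio should rise sharply in nearly all viable cells. Clean the sample line afterward, because residual ionomycin can stimulate the next tube.

If the trace remains flat: Confirm that the medium contains no EDTA or EGTA. Then check the ionomycin stock, both emission detectors and the definition of the ratio parameter.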